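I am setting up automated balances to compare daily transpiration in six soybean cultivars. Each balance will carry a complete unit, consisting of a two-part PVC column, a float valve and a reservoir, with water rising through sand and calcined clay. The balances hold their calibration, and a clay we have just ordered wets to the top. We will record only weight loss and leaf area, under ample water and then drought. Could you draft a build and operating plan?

Your weight losses will arise as roots take up water and leaves release it, so anything that restricts either organ changes the signal. Bare PVC can do that: soybean wick-watered in this medium may stay small and root shallowly. A perfect balance cannot separate that handicap from a cultivar's natural thrift. The first two steps therefore matter most.

1. Plan a polyethylene sleeve for every rooting pipe, although you will harvest no roots for data. Include border units so they provide normal shade. Experience covers just one soybean system and offers no proven mechanism. Go without sleeves only if replicated lined and unlined units match in shoot mass and rooting depth.

2. Grow soybean to maturity in sleeved columns containing the new clay. Wetting to the top does not rule out leaf necrosis or early death.

3. Combine three volumes of granitic sand with two of the approved clay.

4. Use a capped base pipe 10 cm across and 40–60 cm high. Cover its inlet with 5 cm of gravel, fill with mix, and connect the valve, reservoir and a sight tube.

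5. Add 36-µm nylon mesh and a 50-cm upper pipe. Slide in the sleeve with its lower end open, then tap the mix down onto the mesh.

6. Set the water 2 cm beneath the mesh, soak from the top, and allow about four days for moisture to stabilize.

7. Sow and keep capped until emergence, then spread 1 cm of gravel.

8. Once plants are established, lower the water table, choosing levels from your moisture-versus-height curve. Disregard roughly four days after each change.

9. Count each gram lost as one milliliter, allowing for refills and drainage. Cross-check against reservoir drop multiplied by reservoir area. Verify steady moisture and negligible loss after shoot removal.

10. Open several controls to see how deep they rooted. If they are stunted, examine sleeves and clay, then surface moisture. The top may hold only about 20% water by volume, so shorter pipes may help.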